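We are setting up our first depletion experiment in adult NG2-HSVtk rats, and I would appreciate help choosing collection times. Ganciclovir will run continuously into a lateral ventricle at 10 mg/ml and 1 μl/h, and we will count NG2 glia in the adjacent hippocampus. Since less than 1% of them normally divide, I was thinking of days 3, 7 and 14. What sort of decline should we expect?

Move your collections much earlier, because all three would probably show almost no cells. Your dose is 10 × 1 × 24 = 240 μg daily. At that level, expect about 85% to disappear in one day and more than 99% in two.

The normal division rate describes only the first casualties. Survivors respond by dividing, which seems to feed nearly the whole population into the drug's reach within 48 hours.

Collect at 6, 12, 24 and 48 hours. For the last two, predict your vehicle density multiplied by roughly 0.15 and by less than 0.01. Score NG2/Olig2 double-positive cells on each side separately, and make sure Olig2-positive cells lacking NG2 have not increased, as that would suggest marker loss. Add BrdU during infusion to assess recruitment, and run drug-treated wild types. Examine neurons and inflammation too, since secondary damage can be severe by day two.

This timing rests on limited evidence, and findings elsewhere are mixed, so run a small pilot before committing the cohort.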